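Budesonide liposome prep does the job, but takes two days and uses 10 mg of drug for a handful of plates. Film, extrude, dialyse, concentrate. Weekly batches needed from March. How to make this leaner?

Scale down and drop the dialysis and concentration steps. Ten plates at 1 µM need only about 50 µg of budesonide, and much of your 10 mg is probably lost as crystals or during dialysis, since the drug readily leaves the bilayer.

Start with your lipid composition and try 0.2 mg of drug, pipetted from an ethanol stock, with 20 mg of lipid, roughly 2 mol%. Hydrate in 1 mL, extrude and sterile filter. That gives a nominal 460 µM in about two hours. If you use DSPC with cholesterol, also try replacing the DSPC with unsaturated DOPC, since tightly packed bilayers can retain very little of some lipophilic drugs. The gain for budesonide is uncertain, so judge by drug content, as size won't reveal poor loading.

For March, prepare a couple of months' films in one session, dry them thoroughly and store them sealed under nitrogen at −20 °C. Each week, let one warm up before opening, then hydrate and extrude.

Compare the first batch with your current prep for size, drug content and cell response, including empty liposomes if the lipid dose rises. HPLC near 245 nm after dissolving in methanol works well. If you must remove free drug, a desalting spin column just before dosing takes minutes, though some will escape again on dilution into medium.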